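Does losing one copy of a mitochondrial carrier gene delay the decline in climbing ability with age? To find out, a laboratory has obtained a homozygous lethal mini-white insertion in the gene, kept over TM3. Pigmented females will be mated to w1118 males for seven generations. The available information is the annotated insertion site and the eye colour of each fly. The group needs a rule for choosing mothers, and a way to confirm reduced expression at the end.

Call the intended insertion A, and suppose its chromosome also carries an unrecorded insertion, B. Over a balancer they are inherited together, so the stock looks uniform.

In an unbalanced female with recombination fraction r, eggs carry both insertions with probability (1 − r)/2, neither with (1 − r)/2, A alone with r/2, and B alone with r/2. Three of these classes are pigmented. Their shades depend on insertion site and copy number, so A alone may be palest. Selecting dark eyes then discards the very class you need, while pooling mixes all three.

If B is also homozygous lethal, every pigmented class passes a lethality test. Expression is no safer, because a B line can differ from wild type and even overexpress the target. What identifies A is its junction with the gene, which leads to this procedure.

1. Design a PCR with one transposon primer and one flanking primer. Add a transposon-internal reaction and a genomic control, and run all three on the original stock and w1118 too.
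2. Each generation, compare eyes within one age and sex. Start a line from every shade as it appears.
3. Genotype founders after they breed. An internal band without a junction band means an insertion elsewhere. If no line has the junction, return to the original stock.
4. Because AB flies also have the junction, keep crossing until carriers give one pigmented shade, then genotype again.
5. Compare mRNA and climbing with wild-type siblings, retaining any B line as another control.

An insertion need not halve expression in heterozygotes. Since ΔΔCt = −log2(expression ratio), a ratio of 0.75 gives only about 0.4 cycles, so plan around six biological replicates.

The evidence for this problem is narrow, and does not establish how often B exists or which shade is usually right. If r is tiny or the shades match, sorting can miss B, and excluding it requires copy-number measurement or insertion mapping.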